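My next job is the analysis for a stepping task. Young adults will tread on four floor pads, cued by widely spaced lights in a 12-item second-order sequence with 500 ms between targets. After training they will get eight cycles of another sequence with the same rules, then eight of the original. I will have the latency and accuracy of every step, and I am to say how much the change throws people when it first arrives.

Most people would subtract the neighbouring blocks' average latency from the changed block's. I'll keep that number, but it may understate the first disruption. With this kind of sequence and pacing, anticipatory gaze can begin shifting within two or three cycles, both at the change and at the return. If stepping also recovers, later cycles dilute the cost, while slow early return cycles inflate my baseline. The size of any such bias isn't established.

So I'll plot median correct latency per cycle across the last three blocks. For each, I'll take the first two cycles minus the last two, then subtract the training value from the other two values to allow for drift.

If early steps are meaningfully slower, I'll try an unvalidated initial cost, the first two changed cycles minus the last training block's first two. I'll also drop return cycles from the baseline until latency levels off. Short windows are noisy, so I'll check split-half reliability before leaning on one. Given clear early slowing, I'll report both scores and whether they lead to different conclusions.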